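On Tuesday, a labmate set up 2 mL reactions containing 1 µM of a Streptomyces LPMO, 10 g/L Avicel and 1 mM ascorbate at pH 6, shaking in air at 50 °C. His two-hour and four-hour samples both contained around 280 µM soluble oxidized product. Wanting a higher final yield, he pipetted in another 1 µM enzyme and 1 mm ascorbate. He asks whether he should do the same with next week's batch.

He should first try adding just the enzyme. At about one ascorbate per cut, his soluble product explains under a third of the reductant supplied, and some may remain after the LPMO has become inactive. More ascorbate can then lower the yield, probably through peroxide damage, although this varies between enzymes.

He should split the next stalled batch and add 1 µM copper-loaded enzyme, 1 mM ascorbate, both, or neither. After about 20 hours, he should compare dilution-corrected gains over the untreated portion, keeping the extra ascorbate only if both together beat enzyme alone.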